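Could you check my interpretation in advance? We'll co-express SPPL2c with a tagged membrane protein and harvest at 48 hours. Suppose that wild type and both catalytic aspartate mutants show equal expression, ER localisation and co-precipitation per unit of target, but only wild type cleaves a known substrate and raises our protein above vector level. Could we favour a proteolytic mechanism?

You are inferring a function's importance from substitutions that might remove a second function with it. That does happen with SPPL2c, whose aspartates can help hold and protect an uncleaved partner. The mutants loosen their hold, the partner declines, and cleavage gets undeserved credit.

That explanation needs the mutants to bind less well, though. In the outcome you describe, they associate with the target normally, so binding is preserved while cleavage and accumulation disappear together.

You could therefore read the aspartate mutants in the ordinary way. Report that the results favour a requirement for proteolysis, and present the binding measurements beside the activity and abundance data.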